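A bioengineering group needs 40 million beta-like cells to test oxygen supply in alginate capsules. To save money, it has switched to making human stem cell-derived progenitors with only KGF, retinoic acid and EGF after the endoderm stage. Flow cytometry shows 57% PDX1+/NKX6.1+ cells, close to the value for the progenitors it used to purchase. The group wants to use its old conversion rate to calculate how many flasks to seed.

The cheaper recipe contains no BMP inhibitor. Under that condition, cells can express intestinal genes, including CDX2, while also expressing PDX1 and NKX6.1, and such cultures may produce almost no beta-like cells.

The measured double-positive count is therefore D = N + T, where N cells lack CDX2 and T cells express it. Two antibodies reveal only the sum, so equal values of D need not share a conversion rate. Total CDX2 cannot recover T either, since it includes NKX6.1-negative cells. It follows that all three markers must be read in the same stage 4 cells, gated against definitive endoderm, to obtain f = T/D.

A large f argues for trying 50 ng/mL Noggin across stages 2–4, although evidence is thin and no threshold is validated. Yet N is not a count of competent cells: LDN193189 confined to stage 2 can shrink f without raising endocrine output.

The conversion rate must therefore be measured. Induce the recipes side by side, count C-peptide+/NKX6.1+ cells per starting flask, and divide 40 million by the best recipe's yield.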